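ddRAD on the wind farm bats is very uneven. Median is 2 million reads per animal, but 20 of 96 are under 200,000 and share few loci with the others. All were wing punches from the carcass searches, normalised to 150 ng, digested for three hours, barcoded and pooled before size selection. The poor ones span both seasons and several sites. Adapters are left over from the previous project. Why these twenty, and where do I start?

My best bet is degraded DNA from carcasses that lay out longer, which happens at any site in either season. ddRAD needs intact DNA between two cut sites, so equal masses can give very unequal libraries. Next come deteriorated barcoded adapters, then inhibitors affecting digestion or ligation. The low locus sharing probably just reflects low depth.

Start by comparing read counts with carcass condition, plate position and barcode, including each barcode's performance in the previous project. Failures along a row or column suggest pipetting or evaporation. Check the unassigned reads too, in case the barcode file is wrong.

Then run the twenty extracts on a gel beside a few good ones. Smears confined to the failures point to degradation. If they look intact, ligate good digested DNA to the suspect adapters, and poor samples to proven adapters, then compare by PCR. Replace adapters if failure follows them, and bead-clean the extracts if it follows the DNA.

Remake recoverable samples as a separate pool with the same size window, including two good animals as controls. Resequencing the original pool would mostly feed the successful samples. For badly degraded bats, try another tissue if the carcasses were kept, or use shotgun libraries with capture of your RAD loci. Otherwise, drop them before filtering loci and proceed with the 76.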